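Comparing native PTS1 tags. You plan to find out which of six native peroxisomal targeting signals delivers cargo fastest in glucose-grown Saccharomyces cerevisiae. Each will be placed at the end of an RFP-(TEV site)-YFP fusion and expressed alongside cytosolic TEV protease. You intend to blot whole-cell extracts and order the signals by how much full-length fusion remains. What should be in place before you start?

Set up an imaging readout first. Fast and slow tags can look equally cleaved on a whole-cell blot while differing clearly under the microscope, so matching lanes could lead you to declare a false tie. This is known only from an unquantified blot of one reporter, and the cause is unsettled.

RFP location records the order of events. A cut before import removes the tag and strands RFP in the cytosol, whereas imported RFP stays inside even if it is cut later.

1. Add two reference strains, using the minimal three-residue PTS1 as the slow tag and an established enhanced PTS1 as the fast one.

2. Express each reporter with no protease and with protease driven by pREV1, pRPL18B and pTDH3. These give relative levels of roughly 1, 12 and 140.

3. Take confocal images and divide peroxisomal RFP brightness by cytosolic RFP brightness. This is the measurement that matters most. At high protease, expect the references to differ about tenfold. Keep the result as a ratio, because a percentage imported depends on an assumed peroxisomal volume.

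4. Confirm the order without protease. Put each signal on VioE-YFP, coexpress cytosolic VioA and VioB, and measure the green pigment prodeoxyviolacein by HPLC against a matched pex5Δ strain. Better import gives less pigment, apparently because VioE's substrate enters peroxisomes poorly. Drive VioE from pRPL18B, since a slow tag can show no effect with the strong pTDH3 promoter.

5. If you still want to use blots, grow both references at zero, intermediate and high protease. Split each culture between imaging and a rapidly quenched, quantitative blot.

Accept the blot for ranking if its uncleaved fraction separates the references and tracks peroxisomal RFP. Otherwise, order your six signals by the RFP ratio, with pigment as confirmation.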